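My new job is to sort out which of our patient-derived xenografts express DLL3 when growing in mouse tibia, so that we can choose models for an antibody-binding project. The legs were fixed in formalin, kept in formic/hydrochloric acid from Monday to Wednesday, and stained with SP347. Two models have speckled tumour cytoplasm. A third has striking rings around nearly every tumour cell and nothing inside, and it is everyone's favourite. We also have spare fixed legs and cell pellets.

A quick ranking would put the ringed model first, although it may express no DLL3 at all. It is tempting to think that anything surviving two days of acid must be abundant. Yet that exposure can create membranous SP347 staining in negative cells while dimming the genuine, granular cytoplasmic kind.

I'll record the two speckled models as positive, with their intensity possibly underestimated. The favourite stays off the list as indeterminate. I won't write negative, because it could have lost real signal. Another section from that block would carry the same damage, so I'll dissect soft tumour from a spare leg and process it without acid.

This effect is known only from limited cell-line work, and I can't say how often it happens in xenografts. I'll put replicate negative, low-expressing and higher-expressing pellets through our exact schedule, with matched pellets given only 24 hours in neutral buffered formalin. The acid-treated negative matters most, since it exposes false staining. I'll trust the process only if negatives stay blank, low expressers remain visible, localisation holds and score shifts stay within replicate and reader variation.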